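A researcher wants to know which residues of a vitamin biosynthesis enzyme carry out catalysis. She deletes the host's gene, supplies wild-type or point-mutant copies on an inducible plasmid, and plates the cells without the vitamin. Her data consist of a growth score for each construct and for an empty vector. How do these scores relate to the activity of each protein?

The usual approach is to induce everything and look for failure, but growth reports only whether total activity meets demand. Let E be the enzyme level, k the output per enzyme molecule, and D the required production rate. Cells grow roughly when E × k ≥ D.

A mutant retaining a fraction f of wild-type activity therefore grows when f ≥ D/(E × k). For biotin, D is tiny. Raising E 50-fold lowers the passing threshold 50-fold, potentially admitting even a nucleophile mutant.

Discrimination is thus best at the smallest E that supports good wild-type growth while the empty vector fails. With pBAD, score on glycerol without arabinose, adding the minimum inducer only if the wild type needs it. If every mutant passes, lower E further. Run induced and vitamin-supplemented plates alongside. Growth only upon induction implies a small f, consistent with nucleophile loss. Evidence for such rescue is limited, and viable mutants failing at both levels are also candidates.

Since instability lowers E, confirm with dilutions of purified protein. When D is large, masking is less likely and induction may be necessary.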